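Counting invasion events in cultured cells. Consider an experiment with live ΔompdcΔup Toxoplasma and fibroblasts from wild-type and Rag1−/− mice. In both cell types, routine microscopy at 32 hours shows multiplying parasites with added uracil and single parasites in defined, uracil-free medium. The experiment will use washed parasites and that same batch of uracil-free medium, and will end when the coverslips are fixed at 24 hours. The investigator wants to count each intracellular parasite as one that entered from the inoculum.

A negative growth test applies to the nutrient conditions under which it was made. Trouble arises when an auxotroph moves from those conditions into a richer or unknown environment, such as an animal. Traces of nutrient may then support slow division without any genetic change. Before such a move, one measures the lowest concentration that restores growth and compares it with that of a strain the host tolerates.

Here the parasites stay in the same cells and the same medium in which they were seen not to divide, and for a shorter time. No mouse receives them, and the origin of the fibroblasts introduces nothing that the check did not cover. The ordinary control is sufficient, and a uracil titration would not alter the interpretation.

The assay proceeds as usual:

1. Filter freshly released tachyzoites and wash them twice, removing debris and the uracil used to maintain the stock.
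2. Count them and add equal numbers to matched monolayers, using replicate coverslips for each cell type.
3. Allow one hour for invasion, rinse away free parasites, and add the defined medium.
4. Include a uracil-supplemented coverslip to confirm that the day's preparation is viable.
5. Fix at 24 hours. Stain external parasites before permeabilising the cells, then stain all parasites in a second colour, so that attached and internal organisms can be distinguished.
6. Count internal parasites and host nuclei in randomly chosen fields, with the sample labels concealed. Note that vacuoles still hold single parasites as you go.
7. Divide internal parasites by host nuclei and multiply by 100 to obtain parasites per 100 cells. Compare the cell types across independent experiments.

Each parasite counted can be read as one that entered and persisted until fixation. That conclusion covers these culture conditions. A later proposal to inject the strain into immunodeficient mice would need its own assessment.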